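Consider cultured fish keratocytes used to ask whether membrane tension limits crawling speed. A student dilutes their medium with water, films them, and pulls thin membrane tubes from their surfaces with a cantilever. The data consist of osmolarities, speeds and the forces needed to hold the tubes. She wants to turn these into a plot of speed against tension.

Tether force arises from bending and tension. A tube of radius r costs πB/r + 2πrT per unit length, where B is bending rigidity and T is apparent tension. Minimizing gives F = 2π√(2BT), so T = F²/(8π²B). Osmolarity cannot substitute for F, because cells may compensate for dilution, sometimes even twofold. Therefore, measure the same cells before and after each of several dilutions, choose the mildest that reproducibly raises F, and plot speed against calculated T, assuming constant B. Evidence for compensation is mixed across labs, so test it in keratocytes.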